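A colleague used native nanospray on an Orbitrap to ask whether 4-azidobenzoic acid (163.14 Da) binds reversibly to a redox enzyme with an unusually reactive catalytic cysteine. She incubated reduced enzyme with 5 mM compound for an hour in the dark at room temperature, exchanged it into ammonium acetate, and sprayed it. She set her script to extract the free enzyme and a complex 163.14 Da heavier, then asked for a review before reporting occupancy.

Most people would compare those same two signals, but both can miss enzyme that has reacted. Millimolar aryl azide can attack a reactive thiol within an hour, needing no light, copper or alkyne. She should add the covalent sulfenamide, at the compound's mass minus nitrogen: 163.14 − 28.01 = +135.13 Da. She should also search below the parent for sulfur loss at −32.06 Da. Neither counts as reversible binding. Direct evidence is limited to one azidocoumarin and one protein, so she should confirm that thiol-blocked enzyme gives neither peak.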